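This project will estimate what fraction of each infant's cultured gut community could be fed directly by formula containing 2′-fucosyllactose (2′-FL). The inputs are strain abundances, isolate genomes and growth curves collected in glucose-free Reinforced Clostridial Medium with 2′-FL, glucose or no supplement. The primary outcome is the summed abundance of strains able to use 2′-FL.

Before summing, we will classify growth-only negatives as undetermined, regardless of glucose response, because broth-dependent false negatives would lower the estimate. Such masking is documented only narrowly, so each strain will be retested in the original broth and yeast-Casitone medium, with residual sugar measured chromatographically. Strains will count when 2′-FL loss accompanies growth or fermentation exceeding unsupplemented controls in either medium.

Remaining negatives encoding GH95 fucosidase will be screened for both signal peptides and fucosyllactose transporters, and either feature will trigger further media. Totals will describe capacity in culture, without implying use in the gut.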